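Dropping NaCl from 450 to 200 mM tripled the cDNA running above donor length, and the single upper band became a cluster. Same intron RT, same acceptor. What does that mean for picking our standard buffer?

I'd keep 450 mM as the standard if you want one defined product to quantify, and use 200 mM if yield matters most, as in capturing scarce RNA. Lower salt strengthens nucleic acid binding and favors both template switching and nontemplated addition by intron RTs, so the threefold gain may not all be the product you want.

The spacing of the cluster is your quickest guide. Steps of one nucleotide suggest nontemplated additions, which matter little at the final cDNA end but can alter the sequence at a junction. Steps of a whole acceptor length suggest repeated switching. Bands that persist without acceptor point to switching onto spare donor, free primer initiating at a template end, or the cDNA folding back and priming itself. The enzyme can enter even a 3′-blocked donor, at its end or internally, so a band of the expected size may include cDNA with no acceptor in it.

Before committing, compare 200, 300, 375 and 450 mM, with and without acceptor, at about 5, 15 and 30 minutes. Hold everything else fixed, and count the salt coming in with the enzyme. Quantify the intended band separately from the cluster, both as fractions of total lane signal, and choose the lowest salt that keeps it clean, with little at that position in the no-acceptor lane.

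If you need the 200 mM yield, try stopping earlier or lowering dNTPs to limit additions. If high salt is clean but too slow, incubate longer or add more acceptor. For library work or switching measurements, sequence the longer bands before adopting the new buffer, amplifying without relying on acceptor sequence. Check the junctions and count only the acceptor-containing share as yield.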